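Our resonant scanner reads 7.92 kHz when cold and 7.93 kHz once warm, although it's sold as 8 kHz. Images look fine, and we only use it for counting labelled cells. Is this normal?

Yes, that's normal. The 8 kHz figure is nominal, and these scanners commonly run at around 7.9 kHz. The mirror oscillates at its own mechanical resonance, which differs a little between units and shifts with temperature. Yours is about 1% below the label and moves by roughly 0.1% as it warms, neither of which matters for counting cells. The acquisition system follows the scanner's sync signal, so there is no frequency to correct.

The one thing you might notice is a slight misalignment between alternate lines during warmup if you scan bidirectionally, which gives cells comb-like or doubled edges. If that happens, let the scanner run for 10 to 15 minutes with the laser shuttered, then adjust the scan phase at the zoom you'll be using. If you report cells per area or volume, take the field size from a stage micrometer or grid at that zoom, as you would on any microscope.

I'd only contact the supplier if the frequency began jumping around once warm, the image width fluctuated, or the scanner's whine became harsh or unsteady. With a stable reading and good images, you can carry on counting.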